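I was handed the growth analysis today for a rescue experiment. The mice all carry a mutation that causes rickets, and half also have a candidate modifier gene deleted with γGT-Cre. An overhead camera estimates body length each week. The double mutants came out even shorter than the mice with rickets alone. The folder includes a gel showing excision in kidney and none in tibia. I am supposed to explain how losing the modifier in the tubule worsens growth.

The camera is mostly measuring backbone, and this gel has no spine lane. I cannot let tibia stand in, because γGT-Cre can recombine in spine while leaving long bone negative. That is sparsely documented, so I need to check our animals. I will request spinal excision PCR from several double mutants, plus tail scores and radiographs of both groups to find fused or wedged vertebrae. If spine is positive, I will flag camera length as possibly confounded and compare tibial lengths and mineral chemistry before blaming the tubule.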